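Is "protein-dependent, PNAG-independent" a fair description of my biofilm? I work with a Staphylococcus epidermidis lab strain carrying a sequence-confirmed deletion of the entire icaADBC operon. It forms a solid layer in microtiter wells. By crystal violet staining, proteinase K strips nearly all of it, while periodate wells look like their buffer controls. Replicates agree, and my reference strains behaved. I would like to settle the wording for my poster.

Most people would take the protease result at face value, and here that is right. The reading becomes unsafe when a strain can make PNAG, because periodate may leave a PNAG-dependent biofilm intact and hide a mixed matrix. Labs differ on whether they see this, so check any ica-positive strains with periodate and the PNAG-cleaving enzyme dispersin B side by side. Your strain has lost the operon required to make PNAG, so there is none to overlook. Keep your wording and state the growth conditions. You need no further assay.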